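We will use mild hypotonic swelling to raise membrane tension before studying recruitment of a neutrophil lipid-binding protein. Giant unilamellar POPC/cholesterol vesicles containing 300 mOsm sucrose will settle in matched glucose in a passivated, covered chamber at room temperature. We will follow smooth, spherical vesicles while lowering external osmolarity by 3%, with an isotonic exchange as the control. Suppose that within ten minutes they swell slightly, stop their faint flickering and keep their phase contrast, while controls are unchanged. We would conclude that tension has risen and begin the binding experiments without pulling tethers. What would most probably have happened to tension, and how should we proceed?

A 3% dilution creates a difference of 9 mOsm, equivalent to about 22 kPa. A vesicle of 10 µm radius at a tension of 5 mN/m opposes this with only 1 kPa, so water should enter until the volume has grown by nearly 3%. That requires about 2% more area. With a water permeability of tens of micrometres per second, equilibration takes around a minute, comfortably within the observation period.

Spare membrane could absorb this expansion, but smooth spheres with only faint flickering have little in reserve, and the loss of flicker indicates that it has been used up. With a stretching modulus of a few hundred mN/m, even half a percent of true stretch gives a tension above 1 mN/m, far higher than that of a flickering vesicle.

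The tautest vesicles might approach rupture and open a brief pore. Retained contrast does not exclude this, because releasing a few percent of the contents would be hard to see. However, a vesicle that relaxed fully would lose its added volume and resume flickering, contrary to the supposed observations. Occasional pores would therefore broaden the range of tensions without reversing the overall change.

Sugar permeation is much too slow to cancel the gradient in ten minutes, and glucose enters faster than sucrose leaves, which would favour further swelling. The cover limits evaporation, passivation limits adhesion, and the unchanged isotonic controls argue against an effect of the exchange itself.

Tension has very probably risen, plausibly to the order of 1 mN/m or a few times that, although the value is uncertain and will differ between vesicles. The binding experiments can begin as planned, comparing swollen vesicles with isotonic controls, and tethers are unnecessary for that qualitative claim. The protein should be added in solution matched to each bath's osmolarity, since a mismatch of a few mOsm would rival the stimulus.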